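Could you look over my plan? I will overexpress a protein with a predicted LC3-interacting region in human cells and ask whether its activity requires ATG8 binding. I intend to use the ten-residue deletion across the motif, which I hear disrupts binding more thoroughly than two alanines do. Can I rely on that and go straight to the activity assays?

For LMX1B overexpressed in human cells, yes, the deletion weakens binding to all six ATG8 paralogs, whereas two alanines reduce LC3B binding but largely spare four paralogs and function. Your protein needs its own check, because motifs differ. Counting the aromatic residue as 0, make both the −1 through +8 deletion and the 0/+3 alanine mutant. Compare them with wild type in pull-downs against all six. Start activity assays only with a mutant that binds each of wild type's ATG8 partners much more weakly, choosing the alanine version if both do.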